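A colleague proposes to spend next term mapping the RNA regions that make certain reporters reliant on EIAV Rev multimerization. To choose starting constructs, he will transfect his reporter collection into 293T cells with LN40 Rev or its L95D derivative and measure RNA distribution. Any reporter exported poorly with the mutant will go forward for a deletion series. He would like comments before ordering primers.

This selection could send him mapping a dependence that is not there. L95D is also defective in nuclear localization in human lines, and even the short mat RNA, which tolerates weak multimerization, would pass his filter.

He should substitute E109K (LN40 numbering), which reaches the nucleus normally, and include mat, wild-type Rev and no-Rev controls. Longer RNAs fare worse with it, but size alone is not predictive enough, so every construct needs its own cytoplasmic, nuclear and total RNA measurements. He should order primers for reporters whose export suffers clearly more than mat's.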